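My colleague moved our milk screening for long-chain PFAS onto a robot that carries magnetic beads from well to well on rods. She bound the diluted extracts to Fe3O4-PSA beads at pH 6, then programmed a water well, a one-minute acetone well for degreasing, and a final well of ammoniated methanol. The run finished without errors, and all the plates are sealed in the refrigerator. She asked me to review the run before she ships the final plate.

She should ship the acetone instead. Her program follows the logic of a weak anion-exchange cartridge, where PFAS stay bound until base arrives. These amine-coated beads can release long-chain PFAS into plain acetone in about 30 seconds, and moving them by robot does not change that chemistry. The degreasing well probably took most of the analytes, so the final plate could make contaminated milk look clean.

I would transfer the bead-free acetone to polypropylene vials without PTFE liners and keep the other plates. In future runs, she should remove fat before binding, by holding the extract at −20 °C for an hour and filtering it, and program acetone as the elution.

The evidence for these beads is narrow, and the split between successive wells is inferred. Because the robot also mixes differently from a sonicator, she should run blanks and spiked control milk and measure every well. Labelled standards must go in after elution for that check, since adding them earlier would compensate for the very losses she needs to see.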